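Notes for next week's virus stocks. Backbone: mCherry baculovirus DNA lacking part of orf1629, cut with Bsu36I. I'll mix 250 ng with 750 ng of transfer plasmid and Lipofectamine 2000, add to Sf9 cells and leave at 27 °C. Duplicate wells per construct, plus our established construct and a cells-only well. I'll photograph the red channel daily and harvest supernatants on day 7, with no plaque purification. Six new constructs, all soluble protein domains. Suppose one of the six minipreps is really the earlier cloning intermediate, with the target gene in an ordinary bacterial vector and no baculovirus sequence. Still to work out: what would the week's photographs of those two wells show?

The important detail is that mCherry is on the backbone, so a cell can turn red without having made a useful recombinant. Spread, however, requires the essential orf1629 gene, which is restored only by recombination with the baculovirus sequences in a proper transfer plasmid. The cloning intermediate has none of these.

Could the backbone alone give enough red cells to fool me? Cutting with Bsu36I greatly reduces its ability to replicate, although a few uncut or rejoined molecules may support reporter expression in the cells that received them. Those molecules still lack part of orf1629, so they cannot sustain a spreading infection. This background could confuse the first two or three days, when successful wells also have few red cells, but it cannot keep pace with successive rounds of infection.

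Both wells should therefore show, at most, scattered single red cells, with no expanding clusters through day 7. The cells should keep growing and look much like the cells-only well. By contrast, the established construct and the five correct ones should develop red clusters at roughly days 3 to 5, followed by widespread fluorescence and swollen cells by about day 7.

Failure in both duplicates while the other constructs spread would point to that miniprep, although the photographs would not identify what was wrong with it. I would discard those two supernatants, check the plasmid by digestion or sequencing, and repeat with the correct transfer vector.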